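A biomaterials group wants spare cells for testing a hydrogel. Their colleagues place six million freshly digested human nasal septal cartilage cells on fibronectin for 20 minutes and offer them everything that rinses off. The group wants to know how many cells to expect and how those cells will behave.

Every cell either sticks or leaves, so leftovers equal input × (1 − p), where p is the attaching fraction. Binding extends well beyond progenitors, making septal p roughly 0.55, against the articular 0.10. Expect about 2.7 million leftovers instead of 5.4 million.

Such broad capture need not separate cell types. Once cultured, attached, unattached and unsorted cells share standard stem markers and overall growth, and attachment brings no demonstrated matrix gain. Laboratories' results are mixed, and collagen and multipotency findings conflict, so count your yield and compare all three directly.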